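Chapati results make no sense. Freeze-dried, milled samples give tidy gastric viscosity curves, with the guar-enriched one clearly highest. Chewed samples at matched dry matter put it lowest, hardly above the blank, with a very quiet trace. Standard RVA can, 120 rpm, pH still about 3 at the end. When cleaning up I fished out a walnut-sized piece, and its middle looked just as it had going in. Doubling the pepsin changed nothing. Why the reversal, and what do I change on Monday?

Most likely the chewed chapati rode round on the paddle as one lump, so you measured little more than gastric fluid. Guar probably makes the bolus more cohesive and stays trapped inside, whereas milling lets it hydrate and thicken the liquid. Extra pepsin can't reach the middle.

On Monday, give the lump something to break against. Keep the standard paddle and fix three evenly spaced vertical plastic baffles (1 × 1 × 50 mm) inside the can, leaving about 1 mm clearance. Check that they survive warm acid and the paddle turns freely. Viscosities are now only comparative. Expect spikes as fragments catch, fading as the bolus disintegrates.

If lumps persist, tease every bolus into 3 to 5 mm pieces in gastric fluid, or press it through a coarse sieve. Add gradually with stirring, mix at about 500 rpm for 15 seconds, then return to 120 rpm.

Run an intact bolus in a smooth can too, then sieve both and compare retained dry weights. Higher viscosity with less residue would confirm it. Keep the intact results, since that cohesion could itself slow digestion.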